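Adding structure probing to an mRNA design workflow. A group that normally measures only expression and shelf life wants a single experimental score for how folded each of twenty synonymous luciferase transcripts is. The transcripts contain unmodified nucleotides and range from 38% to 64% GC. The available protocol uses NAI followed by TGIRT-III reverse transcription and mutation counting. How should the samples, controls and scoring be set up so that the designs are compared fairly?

I'd score each transcript against its own denatured control, and switch to SuperScript II with manganese if you can. NAI with TGIRT-III can give its weakest signal at adenine, making A-rich, low-GC designs look too folded. Across 38% to 64% GC, raw mean reactivity could therefore rank composition as much as folding.

- Prepare all twenty with the same UTRs, cap, tail and purification, and check that they are full length. Use three independent folding and probing replicates, with every design in each batch.
- Refold equal amounts in one buffer, such as 50 mM HEPES pH 7.5, 100 mM KCl and 3 mM magnesium chloride. Start with 50 to 100 mM NAI for 10 minutes at 37 °C, then quench with DTT.
- Give each design a DMSO control and a denatured control, modified in buffered 50% formamide with EDTA at 95 °C for about a minute. Spike the same reference RNA into every tube to track modification.
- Probe and index designs separately, because synonymous sequences can misalign. Aim for at least 2,000 reads per position, masking primer sites and high-background positions.

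For scoring, subtract DMSO rates and scale to the spike-in within each condition. For each base type, divide the mean folded signal by the mean denatured signal across the coding region, then average the four ratios equally. Lower values mean more folded. If a base barely exceeds background, drop it for all designs. With TGIRT-III, also check that the ranking holds without adenines. Avoid the usual per-transcript normalization, which erases the overall differences you want.

Pilot the lowest, middle and highest GC designs first, checking that their differences exceed replicate scatter and comparing A with the other bases in the denatured controls. If TGIRT-III must stay and adenine signal is poor, score C, G and U, or use DMS, which suits that enzyme, and score A and C only.

Give the group the score with its replicate uncertainty, plotted against GC content. Some correlation is real, since GC-rich RNA folds more stably, so the useful test is whether the score predicts expression or shelf life better than GC alone.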